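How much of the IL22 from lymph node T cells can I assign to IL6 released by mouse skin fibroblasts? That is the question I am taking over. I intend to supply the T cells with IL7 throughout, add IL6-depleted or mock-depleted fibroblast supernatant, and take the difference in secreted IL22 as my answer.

That difference could include help from IL7. In EL4 cells it increases IL6-induced IL22 without triggering any itself, so having it in both groups doesn't cancel it. For my primary cells, that is only a possibility.

I'll wash them, run both supernatants with and without added IL7, and compare the drop on IL6 depletion per viable cell. Equal drops in healthy cells let my plan stand. A bigger drop with IL7 means reporting two estimates. If the cells need IL7 to survive, I'll keep it and mark my estimate as conditional on IL7.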